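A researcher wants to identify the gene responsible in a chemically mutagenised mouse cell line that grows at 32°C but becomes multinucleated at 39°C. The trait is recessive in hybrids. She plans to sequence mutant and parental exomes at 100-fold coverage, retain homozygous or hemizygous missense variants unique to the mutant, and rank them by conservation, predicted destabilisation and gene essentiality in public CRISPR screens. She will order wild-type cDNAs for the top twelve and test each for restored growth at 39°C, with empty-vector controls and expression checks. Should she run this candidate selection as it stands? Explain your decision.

What does this filter assume? It assumes that an essential protein carries a substitution that makes it fail when warm. That is the classic explanation, and chemical mutagenesis makes it plausible. But do the observations require it? I don't think so. The hybrids suggest lost function. They don't tell me that the protein itself is sensitive to heat.

What else could be sensitive? Multinucleation points to failed cytokinesis, which relies on partly redundant actin regulators and membrane anchors. Temperature changes the behaviour of both the cortex and the membrane. A cell could lack one component entirely, divide adequately at 32°C, and fail at 39°C. The cause could then be a stop codon, a splice defect or lost expression.

Would her selection find that gene? Probably not. The missense filter would discard the lesion. The essentiality ranking could also penalise the gene, since CRISPR screens usually run at 37°C, where it may be dispensable. Two different damaged alleles would fail the homozygosity rule as well. She could perform twelve flawless rescues without ever testing the right cDNA.

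Do other parts worry me? Coverage at 100-fold is ample for most coding variants. The parental exome removes shared background. Dominant interference with rescue seems unlikely because the trait is recessive. Her vector controls and expression checks are sound, and rescue should work for an absent protein too.

So should she run it unchanged? No. I can't say that a null is likelier than a heat labile protein, but I am fairly confident it is too plausible to exclude. I would admit every gene with damage to all its copies, including truncations, splice changes and deletions, and rank by relevance to cytokinesis instead of essentiality. I would also compare mutant and parental RNA to catch missing transcripts. Then she should choose her twelve cDNAs.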